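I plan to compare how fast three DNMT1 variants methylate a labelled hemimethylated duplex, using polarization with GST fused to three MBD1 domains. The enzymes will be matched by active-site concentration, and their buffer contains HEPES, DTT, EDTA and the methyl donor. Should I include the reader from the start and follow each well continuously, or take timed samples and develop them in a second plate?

Most people would first worry about unequal amounts of active enzyme, but your matching takes care of that.

My concern is asking a multidomain detector to work in a buffer chosen for something else. With few ions around, attraction between opposite charges is strong, and a protein making several such contacts may cling to right and wrong partners alike. In your continuous wells, the reader could bind the starting duplex about as well as the product. Polarization would start high and barely climb, so that even a fast variant looked dead.

Take timed samples. Tandem MBD1 can be essentially blind to methylation even at 150 mM NaCl, probably through that nonspecific attraction, whereas 400 mM with 1.5 µM reader distinguishes fully methylated from hemimethylated DNA. You can't just add that salt to a continuous assay, because it inhibits DNMT1, and competitor DNA is untested as a substitute.

Not every lab finds the same behaviour, so first titrate your reader to several micromolar against pure substrate and product, from 150 to at least 400 mM NaCl. If that supports these conditions, run the reactions without NaCl and mix each sample with an equal volume of 3 µM reader in 800 mM NaCl. This also stops the enzyme and releases the probe from it. Aim for 10–20 nM final probe, and read after 10–15 minutes beside known substrate–product mixtures.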